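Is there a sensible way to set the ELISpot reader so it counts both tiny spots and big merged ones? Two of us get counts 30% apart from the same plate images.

Yes, one setting can usually cover both, except where spots have become confluent. A 30% gap on identical images most likely comes from different thresholds for small, faint spots or from manual editing.

1. Pick about 20 wells spanning negative, weak and crowded responses, and compare your count overlays. Disagreement in sparse wells points to size or intensity thresholds, while disagreement only in crowded wells points to spot separation.
2. Set minimum size and intensity using negative and moderately positive wells together. Exclude sharp pinpoints and debris, but keep small spots with a dark centre and fading edge.
3. Raise the maximum size enough to retain large real spots, then increase separation until touching spots split without single ones fragmenting.
4. Save and lock the settings, using the same ones for each donor's control and stimulated wells. Allow manual edits only for logged artefacts.
5. Recount a fresh set independently. You should agree within about 10% in wells with reasonable counts.

Agree an upper limit, often around 400 to 500 spots per well and lower with large spots, and report anything beyond it as too numerous to count. For existing crowded plates, spot coverage or total activity gives a rough comparison. Next time, add wells with a quarter as many cells for strong responders, and shorten development if spots are spreading together.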